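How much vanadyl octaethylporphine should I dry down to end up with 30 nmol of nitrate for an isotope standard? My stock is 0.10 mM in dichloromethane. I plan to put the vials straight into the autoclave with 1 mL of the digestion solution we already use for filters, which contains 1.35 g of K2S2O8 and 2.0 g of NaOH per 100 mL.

Dry down 75 µL, which is 7.5 nmol, or your target divided by four nitrogens. Your solution is 0.05 M persulfate in 0.5 M hydroxide, and it gives nearly full conversion of this standard without any UV step. Don't scale up to compensate for low literature yields. Those probably stem from weaker base rather than the pigment's toughness, and assuming 10% would leave you with around 300 nmol. Validation is limited to pure standards, so compare nitrate yield and δ15N once with and without UV on your own material.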